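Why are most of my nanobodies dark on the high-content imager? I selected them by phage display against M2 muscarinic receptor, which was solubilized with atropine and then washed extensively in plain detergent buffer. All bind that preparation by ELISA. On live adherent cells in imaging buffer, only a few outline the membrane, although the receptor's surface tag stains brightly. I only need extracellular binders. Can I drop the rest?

Best answer: Image them again with drugs present first. A nanobody can contact both receptor and bound drug, and hold too weakly when the pocket is empty. Such clones can emerge even from thoroughly washed protein. Give every clone separate wells with vehicle, atropine itself, an agonist, and two dissimilar antagonists. Preincubate cold at 10 µM, or higher for weak ligands, and keep each ligand saturating through staining, washing, and imaging. Compare against receptor-negative cells given the same drug. A dark well in plain buffer cannot tell you which face a clone binds.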